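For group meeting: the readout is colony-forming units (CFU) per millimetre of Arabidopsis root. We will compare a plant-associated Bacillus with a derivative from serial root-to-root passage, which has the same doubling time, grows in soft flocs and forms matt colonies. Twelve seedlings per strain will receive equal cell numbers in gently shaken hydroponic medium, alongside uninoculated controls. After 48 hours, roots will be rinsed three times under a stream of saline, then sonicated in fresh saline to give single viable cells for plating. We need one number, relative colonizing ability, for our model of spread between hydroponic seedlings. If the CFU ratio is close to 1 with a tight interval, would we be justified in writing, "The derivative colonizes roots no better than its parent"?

For a ratio near 1 to mean equal colonization, I need equal starting numbers, equal counting efficiency, and the same fraction of each strain's root population reaching the plate.

The inocula are matched by cell number, doubling times agree, and uninoculated seedlings cover contamination. Flocs would ordinarily make me worry about many cells forming one colony, but sonication gives single viable cells, so that is dealt with.

What happens before sonication, though? I am treating whatever the rinse removes as non-colonizing, and nothing stated establishes that. The derivative's soft flocs and matt colonies suggest altered matrix production and stronger cell-to-cell sticking. It could plausibly build up as loose aggregates on the root, which would survive gentle shaking but shear off under three streams of saline. Both strains might then be stripped to a similar firmly attached layer, despite carrying very different loads in the vessel. A tight interval would only show that the stripping was reproducible.

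Would those lost cells matter? If the model concerned firm attachment, perhaps not. But it concerns spread between hydroponic seedlings, where roots never meet a saline stream, and loosely held cells may be the ones most likely to reach the next plant. Root-to-root passage could have selected for exactly that. I don't know that it did, but the planned assay could give the same ratio either way.

So I would not write that sentence from this result, which supports only "similar rinse-resistant CFU per millimetre at 48 hours". For the model, I would lift each root out with one gentle dip in saline to shed carried-over medium, then collect and sonicate the stream rinses as well as the root. I would take the ratio from the summed root and rinse CFU per millimetre.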